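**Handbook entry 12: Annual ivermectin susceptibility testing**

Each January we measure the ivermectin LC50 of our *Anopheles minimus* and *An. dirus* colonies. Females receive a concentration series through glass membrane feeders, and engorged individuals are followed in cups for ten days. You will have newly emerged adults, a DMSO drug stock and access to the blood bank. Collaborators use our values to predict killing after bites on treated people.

1. **Supply 5% multivitamin syrup with 5% sucrose for 48 hours after emergence only.** This seems to aid control survival with little LC50 shift. Longer supplementation makes *An. dirus* look substantially more tolerant.
2. **Change to 10% sucrose, renewing cotton daily.** Give water alone for 16–20 hours before feeding at 5–7 days old, to encourage engorgement.
3. **Dilute the stock in AB-positive plasma in amber glass.** Saline in plastic can lose much of the drug.
4. **Add one part to 99 parts fresh whole blood. Never substitute plasma as the meal.** At equal concentrations, it understates killing in *An. dirus* and overstates it in *An. minimus*. Controls cannot expose this, and one correction cannot serve both colonies.
5. **Maintain fed females on 10% sucrose, then fit mortality = b + (1 − b) × C^h / (LC50^h + C^h).** Here C is concentration, h is slope and b accounts for background deaths.
6. **Initially run sucrose-only cohort mates alongside.** Evidence for the diet is limited, so confirm low b and a similar LC50.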